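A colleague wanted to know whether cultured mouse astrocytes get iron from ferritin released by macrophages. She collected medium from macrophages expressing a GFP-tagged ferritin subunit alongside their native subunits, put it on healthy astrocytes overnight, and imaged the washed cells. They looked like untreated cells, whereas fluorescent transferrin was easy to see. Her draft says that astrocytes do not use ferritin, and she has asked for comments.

Looking for GFP is customary, but it can miss real iron delivery. A ferritin cage carries thousands of iron atoms and probably few tags, giving roughly a thousandth of transferrin's label per atom. GFP might also hinder uptake. Her images are therefore inconclusive. She should starve astrocytes of iron, leaving vesicle traffic intact, wash out any chelator, and test whether untagged, loaded ferritin lowers a starvation marker such as transferrin receptor mRNA. Use transferrin-free medium, with medium-only, empty-ferritin and free-iron controls. Recovery specific to loaded ferritin would indirectly support delivery.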